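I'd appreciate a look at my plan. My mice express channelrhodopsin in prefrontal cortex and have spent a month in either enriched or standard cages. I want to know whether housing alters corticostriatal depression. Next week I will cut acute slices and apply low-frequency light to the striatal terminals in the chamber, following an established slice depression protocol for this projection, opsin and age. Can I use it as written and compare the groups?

Yes, use it as written. Extra screening is needed when a slice protocol is carried into awake animals, where labs report mixed outcomes and you would have to check that it does anything. Your induction happens in the chamber, in the preparation where the protocol is established.

Record a stable baseline, deliver the train, and express later responses as percentages of the baseline mean. Confirm depression in the standard-cage group against your routine test-pulse-only slices. Then average slices within each mouse and report the housing difference with a confidence interval.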